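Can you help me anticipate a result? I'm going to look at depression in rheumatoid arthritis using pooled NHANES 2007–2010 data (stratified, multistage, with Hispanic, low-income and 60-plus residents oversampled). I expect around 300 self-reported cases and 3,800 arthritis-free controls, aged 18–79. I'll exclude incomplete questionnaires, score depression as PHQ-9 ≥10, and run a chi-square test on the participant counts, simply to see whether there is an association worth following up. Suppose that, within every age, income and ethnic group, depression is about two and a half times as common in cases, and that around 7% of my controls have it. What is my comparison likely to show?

Your assumptions give about 266 depressed controls out of 3,800. If the ratio carries over to the pooled sample, about 17.5% of cases will be depressed, or 52 to 53 people, against roughly 23 expected with no association. That gives a chi-square of around 43.

The first thing that could alter this is the different makeup of the groups. Your cases will be older, and PHQ-9 depression tends to be somewhat less common after 60, which would pull the crude ratio down. They are also likely to be poorer, which pushes it up. To lose significance, prevalence in cases would have to fall to about 10%, meaning that their demographic mix had a baseline risk of only 4% against your controls' 7%. That is unlikely, especially as many cases will be middle-aged, when depression is common. Oversampling changes the mix, but you have supposed the same ratio in every group, so it is not favouring groups with an unusual association.

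The other issue is that an ordinary chi-square ignores the clustered sampling, so its p-value will probably be too small. However, the variance would need to be understated about elevenfold to erase this result. A rough design effect of two would still leave a statistic above 20.

You should therefore see a clear association, with roughly 15–20% of cases depressed against 7% of controls, a prevalence ratio near 2.5, an odds ratio near 2.8 and p well below 0.001. Your test is adequate for deciding to follow it up. Treat those percentages as describing your sample, and bring in the weights, strata and sampling units when you want national estimates.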